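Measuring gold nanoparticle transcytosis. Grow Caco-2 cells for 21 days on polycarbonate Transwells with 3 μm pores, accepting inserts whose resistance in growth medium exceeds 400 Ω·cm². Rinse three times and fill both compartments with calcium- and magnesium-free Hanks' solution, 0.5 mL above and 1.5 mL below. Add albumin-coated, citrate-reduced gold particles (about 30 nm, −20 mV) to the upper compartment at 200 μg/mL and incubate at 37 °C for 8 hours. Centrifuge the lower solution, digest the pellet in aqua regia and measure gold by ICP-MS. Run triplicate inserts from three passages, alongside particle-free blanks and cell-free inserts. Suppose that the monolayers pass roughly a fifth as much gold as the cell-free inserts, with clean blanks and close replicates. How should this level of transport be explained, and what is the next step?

I picture a Caco-2 cell after 21 days, sealed to its neighbours and passing the resistance check in medium containing millimolar calcium. Then it is rinsed three times and left without calcium or magnesium on either side. Within minutes, its E-cadherin loses the calcium it needs to grip adjacent cells. Over the next tens of minutes, its actomyosin ring contracts, junction proteins move inward and the tight junctions open. Over hours it rounds up, and with its integrins also short of divalent ions, it may detach. For most of the eight hours, the particles face a different barrier from the one I qualified.

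Could traces of calcium preserve the seal? After three rinses I would expect only micromolar levels, well short of what junctions need. Intact junctions exclude a 30 nm particle, but gaps between retracted cells admit it easily, and the 3 μm pores lie directly below. A fifth of the cell-free passage fits that situation, whereas vesicular transport across intact Caco-2 layers should be far smaller.

Could dissolved gold be misleading me? Gold is very stable in this buffer and I am measuring a pellet, so that should be negligible. The particles really crossed, but clean blanks and close replicates cannot tell me their route.

I would read this as mainly paracellular leakage caused by calcium and magnesium depletion, and would not report it as transcytosis. Next I would repeat it in Hanks' solution containing about 1.3 mM calcium and 0.9 mM magnesium, or in culture medium, alongside the original buffer. I would measure resistance after the switch and throughout the eight hours, and follow Lucifer yellow passage with and without particles. I expect resistance to collapse in the original buffer even without gold, and gold passage to fall sharply once the ions are restored. Only what still crosses a tight monolayer is worth testing for transcytosis, using 4 °C incubation and electron microscopy.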